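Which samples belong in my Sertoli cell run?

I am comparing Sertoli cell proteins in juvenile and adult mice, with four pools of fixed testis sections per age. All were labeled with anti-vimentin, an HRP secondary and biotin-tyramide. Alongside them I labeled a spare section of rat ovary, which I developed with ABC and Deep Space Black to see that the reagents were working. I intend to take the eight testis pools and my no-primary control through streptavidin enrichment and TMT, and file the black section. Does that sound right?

Data like yours arise when peroxidase deposits biotin on proteins near an antibody, streptavidin collects those proteins, and each replicate is read in its own TMT channel. A chromogen check uses that same biotin to make the labeling visible.

Trouble comes when the check is performed on a real replicate, which is then thrown away for fear that avidin blocks capture. That loses precision needlessly, because tissue developed with ABC and Deep Space Black can generally be carried through hot SDS lysis and checked against its unstained partners.

Your developed section, though, is rat ovary. It belongs to neither age group, so filing it costs you no replicate. You still have four pools per age, and none has met avidin or chromogen.

Go ahead as planned. Sonicate the pools and control separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and give them an hour at 99 °C. Clarify, match inputs, reduce, alkylate and capture at 2% SDS. Wash, digest, randomize the tags and do your routine quality checks. You need no staining term in the analysis.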